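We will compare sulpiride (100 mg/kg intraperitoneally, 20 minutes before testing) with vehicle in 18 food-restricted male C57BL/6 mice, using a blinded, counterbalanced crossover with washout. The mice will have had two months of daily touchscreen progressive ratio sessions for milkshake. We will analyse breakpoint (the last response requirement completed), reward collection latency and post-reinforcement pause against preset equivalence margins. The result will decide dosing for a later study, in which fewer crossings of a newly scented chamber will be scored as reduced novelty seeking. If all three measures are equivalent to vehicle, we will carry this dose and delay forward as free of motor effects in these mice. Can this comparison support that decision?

The decision requires that equivalence in the progressive ratio task predict unimpaired movement in the later chamber test, because any motor reduction in crossings would be scored as reduced novelty seeking.

The comparison itself is well protected. Blinding, counterbalancing and washout address bias, order and carryover, while preset margins prevent a noisy null result from passing as equivalence. Breakpoint mixes motivation with motor capacity, but that ambiguity would matter mainly if it changed. Sulpiride enters the brain slowly, so its effects could grow after 20 minutes, and any conclusion applies only to the time window tested.

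The remaining question is whether these measures would detect the kind of impairment that reduces crossings. After two months of daily training, touching the screen and collecting milkshake are highly practised, cued actions performed by hungry animals. Such actions can become relatively resistant to dopamine receptor blockade, and strong cues and rewards can elicit normal movement in an animal that otherwise moves little. Chamber crossings are spontaneous, unrewarded locomotion, which D2 antagonism can readily suppress.

Collection latency might seem to close this gap because it involves travel, but it times a short, rehearsed approach to a signalled reward. The post-reinforcement pause does involve initiating movement, but within the same trained routine. All three measures therefore share a blind spot, and their agreement does not remove it. A mouse could be equivalent on each and still cross any chamber less often, whether scented or not. Whether this dose does so is unmeasured, but that outcome would produce exactly the false conclusion the later study must avoid.

The missing evidence is spontaneous locomotion with novelty removed. An unfamiliar open field would reintroduce novelty, so the chamber should be familiar and unscented, with habituation brief enough that vehicle-treated mice still cross it regularly.

The comparison can thus establish preserved performance on the trained task, but cannot establish that the dose is free of motor effects. Sulpiride and vehicle should first be compared on crossings in that familiar, unscented chamber, matching the later study's dose, delay, duration and feeding state, and the regimen carried forward only if those crossings are also equivalent.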